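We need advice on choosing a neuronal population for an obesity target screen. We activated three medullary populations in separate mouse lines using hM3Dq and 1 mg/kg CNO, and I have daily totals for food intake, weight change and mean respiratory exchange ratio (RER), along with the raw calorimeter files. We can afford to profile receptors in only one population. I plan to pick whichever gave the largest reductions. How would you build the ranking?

Ranking those reductions could select the population that most readily sends mice towards torpor. Strong activation can lower temperature and metabolism, exaggerating both the loss of appetite and the reliance on fat. You would then be screening for the wrong physiology.

Start by reopening the raw files. Calculate hourly expenditure in kcal/h as (3.941 × VO2 + 1.106 × VCO2)/1000, using ml/h for both gases. Look closely just after injection, since a dip lasting a couple of hours can accompany a much longer fall in RER.

Next, run every line with vehicle and 0.03, 0.1, 0.3 and 1 mg/kg. Record intake and gas exchange, and check body temperature beforehand and 2 and 24 hours later. For each line, identify the lowest dose that reduces intake with expenditure and temperature intact. Thresholds probably depend on circuit and receptor expression, so the lines may need different doses.

Build your shortlist from the responses at those doses. A population that reduces eating only alongside cooling has not shown selective appetite control. If you must choose before retesting, label the ranking provisional and state that torpor-like suppression was not excluded.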